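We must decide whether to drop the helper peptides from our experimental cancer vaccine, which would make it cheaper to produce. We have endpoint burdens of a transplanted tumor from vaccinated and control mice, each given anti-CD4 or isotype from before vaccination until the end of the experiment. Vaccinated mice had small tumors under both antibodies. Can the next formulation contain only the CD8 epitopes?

Tumor burden reflects everything an antibody does, including anything it does to tumor cells, which can express CD4 regardless of lineage.

Let B be mean log burden in isotype controls, P the vaccine's protection, and C the part requiring CD4 cells. Let D and E be the antibody's direct suppression of tumor in control and vaccinated mice. Ignoring other host effects gives these means.

| Antibody | Control | Vaccinated |
|---|---|---|
| Isotype | B | B − P |
| Anti-CD4 | B − D | B − P + C − E |

The vaccinated groups differ by C − E, so equally small tumors can conceal a large contribution. Protection under isotype minus protection under depletion equals C + D − E. You cannot assume that D equals E, because killing changes the burden that immunity must control. Their sizes are unknown, so you need a design in which both are zero.

Therefore, stain the challenge stock and tumor from untreated mice with the depleting clone, excluding host lymphocytes. If both are negative, the subtraction estimates C. If either is positive, repeat with a CD4 knockout tumor validated for growth, vaccine protection and absence of direct antibody effects. Keep the helper peptides until you can estimate C.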